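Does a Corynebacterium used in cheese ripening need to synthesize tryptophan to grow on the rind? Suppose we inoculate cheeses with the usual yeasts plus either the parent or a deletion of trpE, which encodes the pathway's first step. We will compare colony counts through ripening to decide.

Most people would read equal counts as showing that synthesis is unnecessary. But later enzymes draw on internal intermediate plus imported intermediate. Deleting trpE removes only the first term, so imported indole could sustain production. Deleting the final step, trpB, blocks conversion from either source.

Therefore, compare the parent, the trpE mutant and a same-background, in-frame trpB deletion on cheese. Feed each non-inhibitory indole in culture, with solvent and indole-only controls, measuring growth and tryptophan. Such rescue is known for DAPG in GacA-deficient Pseudomonas protegens, but rinds need checking. Withhold judgment until the trpB counts are in.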